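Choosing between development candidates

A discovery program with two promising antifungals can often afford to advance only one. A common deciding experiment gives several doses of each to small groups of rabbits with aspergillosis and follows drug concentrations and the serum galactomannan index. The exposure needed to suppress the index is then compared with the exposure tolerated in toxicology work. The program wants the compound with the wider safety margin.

The customary practice is to store all sera for one blinded assay, but this reveals unsuitable animals only after they can no longer be replaced. Certain rabbits have a high index before infection and keep it regardless of therapy. If several happen to receive one compound, its required exposure tends to be overestimated, its margin shrinks, and the wrong candidate may advance. Correcting for baseline is unreliable because high background conceals change, while discarding animals may leave too few to define a curve.

A sound ranking therefore begins before allocation. Measure the index during acclimatization, ahead of surgery, against a predetermined threshold, starting from 0.5 and verifying it in local uninfected animals. Resample positives and replace those that remain high. Measure again within a day before inoculation, and assign compounds only with those results in hand. Subsequent samples can be stored and blinded as usual.

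Filling N places requires screening about N/(1 − p) rabbits, where p is the fraction rejected. Little is known about how widely the problem occurs, so measure p in an initial batch before purchasing many extras.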